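How can you tell that something has been blocked if it was never happening? Human cells gather messenger RNA into granules when stressed, and splicing inhibitors suppress this response. Unstressed cells have almost no granules, however, so the suppression shows only when treated and control cells both receive a stressor.

Hibernation can be just as elusive. Syrian hamsters with ample food may stay active throughout a short study, even in cold, short days, because scarcity is a strong cue for torpor. In both cases, easy conditions leave the response dormant and give the experimenter nothing to measure.

Apply this to the following exercise.

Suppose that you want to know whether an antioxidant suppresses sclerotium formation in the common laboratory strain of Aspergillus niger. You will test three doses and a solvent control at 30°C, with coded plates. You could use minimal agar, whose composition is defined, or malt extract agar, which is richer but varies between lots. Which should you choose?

To solve this, ask what the controls will do. Both designs look for inhibition without first evoking the response, and an inhibitor cannot lower a score that is already zero. The solvent plates correspond to the unstressed cells and the well-fed hamsters. They will carry essentially no sclerotia, so an effective antioxidant would appear useless.

The hamsters might tempt you towards the leaner medium, but the trigger is a particular fact about each organism. In this fungus, the detergent Triton X-100 induces sclerotia on malt extract agar and fails on minimal and complete media. The reason is unknown.

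Choose malt extract agar from one lot, with 1% (v/v) Triton at every dose and in the solvent control. Spread 25–100 conidia per plate, incubate for six days at 30°C, and count sclerotia per well-separated colony. Confirm that the controls respond and the treated colonies grow adequately, then report any decrease as suppression of Triton-induced sclerotium formation.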